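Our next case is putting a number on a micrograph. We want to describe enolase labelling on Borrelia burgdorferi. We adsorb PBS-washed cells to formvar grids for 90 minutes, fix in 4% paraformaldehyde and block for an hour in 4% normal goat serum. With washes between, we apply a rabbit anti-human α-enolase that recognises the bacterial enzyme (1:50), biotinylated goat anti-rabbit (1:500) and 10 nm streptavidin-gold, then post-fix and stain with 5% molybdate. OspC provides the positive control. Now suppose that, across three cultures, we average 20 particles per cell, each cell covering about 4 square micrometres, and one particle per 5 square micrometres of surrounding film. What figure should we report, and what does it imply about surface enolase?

Let's put both counts in the same units. Twenty particles over 4 square micrometres gives us 5 per square micrometre on cells, against 0.2 on the film. A cell-sized patch of film would therefore collect only 0.8 particles.

Could the detection reagents be sticking by themselves? The film tells us that general stickiness is low, although a fixed cell is a different surface. Leftover aldehydes can capture antibodies, but an hour in goat serum should occupy those sites and compete with the goat secondary. Free serum biotin is washed away before the gold arrives, and Borrelia, which scavenges its fatty acids, is an unlikely source of abundant surface biotinylated protein. To explain our count, nonspecific binding would have to favour blocked cells 25-fold over film. A few stray particles are plausible, but all twenty are much less so. The rabbit antibody at 1:50 is the likelier source of strays, and matched nonimmune rabbit antibody would measure background from the whole sequence, which OspC cannot do.

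Next we ask whether handling has exposed internal enolase. Washing, adsorption and fixation can disturb the delicate outer membrane, but the cytoplasmic pool also lies behind the inner membrane. We use no detergent or alcohol permeabilisation, and molybdate staining and drying follow labelling. Provided the grids stay wet until then, widespread access to the cytoplasm is unlikely. We would be suspicious if the gold were concentrated on a few visibly broken cells.

We report about 5 particles per square micrometre, 25 times the film density, or about 19 particles per cell after subtracting film background. The likeliest reading is that some enolase is accessible to antibody at the surface of these cells. Because labelling is incomplete and one primary antibody can recruit several particles, this gives us neither a molecule count nor the fraction of total enolase outside.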